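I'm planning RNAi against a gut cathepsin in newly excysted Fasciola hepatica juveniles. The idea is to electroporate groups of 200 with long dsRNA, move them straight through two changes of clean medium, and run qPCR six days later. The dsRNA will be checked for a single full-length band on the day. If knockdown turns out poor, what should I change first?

Best answer: Degraded RNA is the usual suspect, but your same-day gel covers that.

Look instead at how soon you take the reagent away. A quick delivery step can seem sufficient simply because people usually leave the material around afterwards, letting it enter gradually. Your medium changes would stop any such entry, and you might abandon a perfectly good target.

Newly transformed Schistosoma mansoni larvae can behave this way. Long dsRNA silences them mostly through continued soaking, probably by ingestion. Pulsing and washing removes 0–15% of gut transcripts and around half of tegument transcripts, while soaking removes about 75% or more of either. Labs don't all agree, and liver flukes need their own test.

So change the exposure first. Compare your present method with an unpulsed soak and with a pulse followed by a soak, each against irrelevant dsRNA. Borrow 30 µg/ml for six days as a starting point, and monitor viability. If the plain soak matches the combination, drop the pulse.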